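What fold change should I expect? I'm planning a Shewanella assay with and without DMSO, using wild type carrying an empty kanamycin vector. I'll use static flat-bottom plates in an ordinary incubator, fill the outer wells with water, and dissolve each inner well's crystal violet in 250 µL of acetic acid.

Best answer: Edge evaporation is the usual concern, and your water-filled border addresses it. However, you're measuring an increase together with material that needn't increase, which pushes any ratio toward one. Trypanosome parasites similarly seem not to make fatty acids from labelled acetate, probably because their large existing supply dilutes the label.

Your existing supply is the air–liquid ring. If the bottom starts with a tenth of the stain and triples, the total rises just 1.2-fold, which you could mistake for nothing.

DMSO-driven biofilm can form mostly on the bottom, and an empty vector can boost the ring enough to bury a doubling. That isn't known for every strain, so run plasmid-free wild type too, with and without DMSO. Photograph the dry, stained wells from underneath and sideways, and score bottom and ring individually before adding acid. Where the ring is heavy, rely on the bottom images.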